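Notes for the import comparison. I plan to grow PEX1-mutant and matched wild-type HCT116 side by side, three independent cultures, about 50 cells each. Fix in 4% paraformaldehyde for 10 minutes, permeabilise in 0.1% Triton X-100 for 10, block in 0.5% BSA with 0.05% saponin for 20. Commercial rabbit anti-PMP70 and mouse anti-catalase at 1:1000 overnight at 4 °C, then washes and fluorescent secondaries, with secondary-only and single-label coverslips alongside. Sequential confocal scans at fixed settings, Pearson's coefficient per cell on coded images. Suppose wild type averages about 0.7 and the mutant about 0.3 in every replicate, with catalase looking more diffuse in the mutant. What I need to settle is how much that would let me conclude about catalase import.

Let's walk the coverslip through and see what else could turn 0.7 into 0.3. Paraformaldehyde crosslinks both cytosolic and peroxisomal catalase before any detergent arrives. Triton then opens the peroxisomal membrane, which saponin alone might not do adequately, while BSA and the washes reduce background. Could the detergents extract catalase? We may lose a little, but losing the cytosolic pool would make the mutant look more punctate and shrink our difference.

Next come the antibodies. Our controls cover secondary background and bleed-through, but they wouldn't reveal anti-PMP70 binding to other structures. To explain the result, that binding would have to be substantial and much more prominent in the mutant. PMP70 is a well-established marker, the lines are matched, and 0.7 in wild type shows good agreement with an independent peroxisomal protein. Stray PMP70 staining also couldn't make the catalase channel diffuse, so we can set this aside.

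Finally, we have the score itself. PEX1 mutants can have fewer or larger peroxisomal structures, which can shift Pearson's coefficient. However, PMP70 reaches membranes independently of matrix import, so it still marks them, and normally imported catalase would remain punctate however few there were.

We can therefore conclude that the mutant localises less of its catalase to peroxisomes, which is good evidence of impaired catalase import. Because Pearson's coefficient measures steady-state spatial correlation, we can't convert the drop into a percentage loss or an import rate, or call the block complete. Catalase also has a relatively weak targeting signal, so other matrix proteins may be less affected.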